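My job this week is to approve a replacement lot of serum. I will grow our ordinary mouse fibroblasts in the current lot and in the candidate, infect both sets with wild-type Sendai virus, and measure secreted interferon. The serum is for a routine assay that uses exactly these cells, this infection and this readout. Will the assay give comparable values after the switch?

Do I need more than one stimulus? I would if I were using normal interferon to rule a protein out of RIG-I signalling. Mouse fibroblasts lacking TRAF6 look normal by that measure, and it takes other stimuli or an IL-6 assay to show what they have lost.

Here, though, I am making no claim about any protein. The serum has to support one particular assay, and I am testing it in that very assay. I will compare replicate cultures side by side and approve the lot if it meets our usual acceptance limits.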